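# Empty nanodisk preparations expand cultured mouse blood progenitors

A delivery vehicle can produce the very response that its cargo is meant to cause. In cultures of sorted mouse marrow progenitors (Lin− Sca-1+ c-Kit+, or LSK, cells), empty nanodisks made from phospholipid and recombinant human apolipoprotein A-I (apoA-I) raise both the total cell count and the absolute LSK number above those in buffer alone. This happens over six days, starting from 1,000 cells per well in StemSpan medium with 10% serum and 25 ng/ml stem cell factor, with half-medium changes every 48 hours. Comparing loaded disks only with buffer or free cargo therefore risks crediting the cargo with growth that the carrier supplies.

A quick signaling assay gives false reassurance. The signaling protein Wnt3a raises β-catenin in these cells at 24 hours, while empty disks cause no measurable rise. The carrier looks inert in that assay, yet it still expands the culture. Likewise, Wnt3a-loaded disks yield more LSK cells than detergent-solubilized Wnt3a, but that advantage does not by itself demonstrate better delivery. The carrier's own activity likely supplies part of the gain, although the disks may also keep Wnt3a active for longer.

The mechanism of the empty-disk effect is unknown. The disks themselves may promote growth, but because the apoA-I is made in E. coli, contaminating endotoxin is another possibility. Either way, the control you need is an empty preparation made in parallel from the same materials. It is also good sense to match its dose to the loaded disks and to keep any residual detergent equal across wells.

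A workable check is to culture cells with empty disks or buffer for the full assay period, beside your loaded disks. Compare total and absolute LSK counts between the empty-disk and buffer wells, since percentages can hide expansion. A consistent difference means that your carrier preparation is active, though this control neither removes the effect nor identifies its source.

Whether the effect extends across doses, or to other media, native high-density lipoprotein, human cells or living animals, isn't established. LSK is also only a surface phenotype, so higher counts do not prove that there are more functional stem cells.

For β-catenin readouts within about a day, in mouse LSK cells or mouse fibroblasts, empty disks add no measurable signal, so crediting a rise to Wnt3a is fine. For mouse LSK cultures like these that last several days, expect the carrier to add growth, include both empty-disk and buffer wells, and judge the cargo's contribution against the empty disks.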